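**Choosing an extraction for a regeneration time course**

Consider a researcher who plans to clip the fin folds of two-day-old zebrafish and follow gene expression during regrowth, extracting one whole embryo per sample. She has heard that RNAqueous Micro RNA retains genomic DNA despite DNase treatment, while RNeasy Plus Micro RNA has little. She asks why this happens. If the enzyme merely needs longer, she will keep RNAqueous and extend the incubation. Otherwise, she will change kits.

The cause is unknown. What is established is the outcome at this input: RNAqueous RNA remains contaminated after the supplied DNase, and some DNA outlasts even a second digest. The RNeasy gDNA Eliminator column leaves almost none. This identifies no mechanism and does not make columns superior to enzymes in general. She therefore has no basis for counting on a longer incubation.

The choice can be made without an explanation. RNeasy Plus Micro is the better starting point, although its mRNA is slightly less intact. Staying with RNAqueous would mean adding a Heat&Run digest and accepting a residue.

Purity is assessed by qPCR on 2 ng of RNA without reverse transcription. Primers that amplify genomic elfa are run beside primers for loopern4, a repeat whose many copies make smaller traces detectable. Water sets the baseline, and a genomic DNA control must amplify. Gene amplification or a strong repeat signal requires digestion and retesting, whereas a faint repeat signal alone leaves digestion optional.

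She should switch to RNeasy, keep its Eliminator step, and screen the time-course samples in this way.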